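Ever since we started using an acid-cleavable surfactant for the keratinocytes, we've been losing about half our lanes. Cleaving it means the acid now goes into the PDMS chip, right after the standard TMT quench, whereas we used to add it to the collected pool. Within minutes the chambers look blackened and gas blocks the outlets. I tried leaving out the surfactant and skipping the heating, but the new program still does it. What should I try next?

Replace the hydroxylamine quench with Tris. Your controls point to the acid meeting the quenched mixture, and in PDMS, hydroxylamine followed by formic acid can produce just this gas and darkening. The hydroxylamine may be decomposing and damaging the polymer, though the mechanism is uncertain.

After labeling, add one third of the reaction volume of 200 mM Tris, pH 8, for 50 mM final. Shake for an hour, since mixing on chip is slow. Tris consumes leftover TMT, though more overlabeling will remain. Then add an equal volume of 10% formic acid and cleave for 55 minutes at 40 °C. You'll need room for about 2.7 times the labeling volume, and can normally keep TEAB.

Try this on a spare chip without cells. Add acid to buffer alone, to hydroxylamine at its working dilution in water, and to the full mixture with each quencher, and give a fifth lane water in place of acid. Gas only where hydroxylamine is present confirms the quench. Gas with TEAB alone implicates carbon dioxide, in which case use 50 mM HEPES, pH 8.5, throughout and add acid slowly with the outlet open. Gas in the water control means you should reprime the line and check valve timing and pressure. Flush a dark chamber with water too. Bubbles look dark in transmitted light but will clear, whereas a lasting mark means a deposit or damage, and that chip should be retired.

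Alternatively, move the acid back to the collected pool and cleave the surfactant there. It only needs to be cleaved before cleanup and LC-MS, so it can leave the chip intact. Quench, collect, rinse the lanes, then add TFA to about 0.5 to 1%, checking that the pH is 2 or below. For RapiGest, incubate for 30 to 45 minutes at 37 °C, spin hard for 10 minutes and desalt the supernatant, first diluting the acetonitrile below 3%.

You may also be able to rescue blocked lanes with a few minutes of gentle, steady pressure with the outlets closed, since gas passes readily through PDMS.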